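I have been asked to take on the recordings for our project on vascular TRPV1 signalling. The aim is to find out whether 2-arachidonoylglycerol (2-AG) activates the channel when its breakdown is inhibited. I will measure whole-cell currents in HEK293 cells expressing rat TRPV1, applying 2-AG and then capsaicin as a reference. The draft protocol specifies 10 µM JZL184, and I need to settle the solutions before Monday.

I will keep JZL184 at 10 µM. I would start at 300 nM, with an inhibitor-only control, if I were measuring tension in contracted mesenteric arteries, because higher concentrations may relax those vessels and imitate a stronger 2-AG response. But I am recording currents from HEK293 cells, which have no vascular tone to lose. Also, 10 µM JZL184 does not detectably change capsaicin-evoked currents in these cells, so my reference response remains usable. I will make up the solutions as drafted and record as usual.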